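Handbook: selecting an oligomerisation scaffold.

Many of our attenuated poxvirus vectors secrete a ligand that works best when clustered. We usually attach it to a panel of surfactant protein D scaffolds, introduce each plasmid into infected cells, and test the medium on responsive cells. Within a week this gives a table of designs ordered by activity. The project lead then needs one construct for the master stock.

1. Check that the panel includes collagen-free scaffolds, with and without a flexible linker between coiled coil and ligand. The linker can improve activity. Keep the N-terminal peptide and coiled coil, since they support oligomerisation.
2. Shortlist two or three structurally different, active designs, always including the best collagen-free one. This step matters most. A collagen-containing leader can be made poorly once inserted into the genome and fall clearly behind, although promoter and cells are identical. A runner-up with collagen may fail alongside it.
3. Generate all shortlisted vectors at once, so that a failure costs no second round of construction.
4. Compare sequence-verified, titred stocks in production cells, holding multiplicity and harvest time constant for fairness.
5. Record the dilution factor giving a fixed, unsaturated signal. Include saved screening medium to see whether ratios between designs have shifted.
6. Run a reducing immunoblot against a shared epitope. Faint bands indicate low yield, while normal bands with weak activity suggest faulty function or assembly.
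7. Bank the recombinant with the best reproducible activity per volume, provided it replicates like empty vector.

The evidence covers only one fusion partner in Copenhagen vaccinia. Step 5 tests your own case.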